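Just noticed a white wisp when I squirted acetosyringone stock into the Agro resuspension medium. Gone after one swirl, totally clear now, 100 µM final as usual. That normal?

Yes, that's normal. Acetosyringone dissolves much better in DMSO or ethanol than in water, so a little comes out of solution where the concentrated stock first meets the medium, then redissolves as it disperses. At 100 µM you're well below its solubility limit, and a clear medium means you have the full dose. Go ahead and use it as usual.

To avoid the wisp next time, have the medium at room temperature and swirl as you add the stock. If the aliquot has been frozen, make sure it's fully thawed and mixed with no crystals left, since those really can throw off the dose.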